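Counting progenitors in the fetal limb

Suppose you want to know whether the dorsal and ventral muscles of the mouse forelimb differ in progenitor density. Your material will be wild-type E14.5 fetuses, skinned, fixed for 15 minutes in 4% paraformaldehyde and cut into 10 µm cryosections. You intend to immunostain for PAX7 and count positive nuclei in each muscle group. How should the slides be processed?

The choice of pretreatment depends on whether it reveals the cells in every group being compared. For PAX7, concern arises in briefly fixed Six1/2/4/5 quadruple knockouts at E14.5 with the skin left on. Informal experience with that material is that citrate retrieval misses cells which cold acetone uncovers, although littermates stain normally. Such mutants call for a comparison of treatments before anyone interprets an empty section.

Here, both muscle groups come from wild-type fetuses, in which citrate detects PAX7 well. There is no reason to add an acetone series.

Heat the sections in pH 6 citrate at 95°C for 15 minutes and let them cool for 20 minutes. Block in 0.5% Triton with 5% horse serum, then apply the PAX7 antibody, followed by the secondary antibody and a nuclear counterstain. Carry one slide through without primary antibody to judge background. Image dorsal and ventral muscles at the same settings and at matched levels along the limb.

Proceed with the standard citrate stain, and compare the two densities within each fetus.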